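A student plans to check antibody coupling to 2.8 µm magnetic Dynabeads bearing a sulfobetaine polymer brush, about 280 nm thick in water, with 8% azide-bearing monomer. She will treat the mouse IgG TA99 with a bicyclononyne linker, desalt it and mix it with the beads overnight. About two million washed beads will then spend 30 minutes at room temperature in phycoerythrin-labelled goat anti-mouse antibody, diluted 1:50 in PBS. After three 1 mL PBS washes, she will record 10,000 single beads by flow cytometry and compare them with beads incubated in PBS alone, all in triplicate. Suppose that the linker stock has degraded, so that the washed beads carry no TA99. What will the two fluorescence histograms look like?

Sulfobetaine groups carry balanced positive and negative charges and hold water tightly, so a thick brush strongly resists protein adsorption. Its azides react with strained alkynes, which the goat antibody lacks. Could that antibody stick anyway and mimic TA99? It would need exposed bead surface or a sticky coating, but this brush is about 280 nm thick and roughly 92% zwitterionic, and three 1 mL washes will remove loosely held protein after so short an incubation.

The two histograms will therefore essentially overlap, each showing a single low peak at the beads' own autofluorescence. The stained beads will shift very slightly at most, correctly showing that coupling failed.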